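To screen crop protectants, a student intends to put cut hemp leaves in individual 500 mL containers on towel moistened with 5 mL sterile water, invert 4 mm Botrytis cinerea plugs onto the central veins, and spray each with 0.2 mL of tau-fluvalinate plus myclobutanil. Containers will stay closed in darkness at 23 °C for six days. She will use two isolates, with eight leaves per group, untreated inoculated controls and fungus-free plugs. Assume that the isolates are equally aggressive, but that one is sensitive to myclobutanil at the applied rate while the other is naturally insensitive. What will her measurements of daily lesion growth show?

Detached-leaf assays work best on broad, wettable leaves that stay healthy while a lesion expands. Hemp has narrow, hairy leaflets, so coverage and available space deserve a check. Over roughly 20 to 50 square centimetres, 0.2 mL corresponds to 400 to 1,000 litres per hectare, an ordinary spray volume. Lesions may reach the leaflet edges, but the midvein offers several centimetres for measuring length. Six humid days in darkness may cause some yellowing, which the fungus-free controls will reveal.

Spraying after inoculation also leaves the fungus sheltered and fed beneath its plug. That could allow even the sensitive isolate to establish. However, the shelter extends only 2 mm from the centre, and further growth must enter sprayed tissue. Myclobutanil penetrates leaves locally and inhibits sterol synthesis in growing hyphae, so it needs neither spore germination nor much transpiration to act here.

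Tau-fluvalinate could obscure the comparison only if it strongly inhibited the fungus or damaged the leaf. As a pyrethroid aimed at insects and mites, it is unlikely to do either at normal rates.

Her measurements should therefore separate the isolates. After a short lag, untreated lesions will expand at similar rates for both. Treated leaves carrying the sensitive isolate will show clearly slower expansion, possibly just a small lesion around the plug, while the insensitive isolate will spread at close to its untreated rate. Fungus-free plugs should produce no spreading lesions.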